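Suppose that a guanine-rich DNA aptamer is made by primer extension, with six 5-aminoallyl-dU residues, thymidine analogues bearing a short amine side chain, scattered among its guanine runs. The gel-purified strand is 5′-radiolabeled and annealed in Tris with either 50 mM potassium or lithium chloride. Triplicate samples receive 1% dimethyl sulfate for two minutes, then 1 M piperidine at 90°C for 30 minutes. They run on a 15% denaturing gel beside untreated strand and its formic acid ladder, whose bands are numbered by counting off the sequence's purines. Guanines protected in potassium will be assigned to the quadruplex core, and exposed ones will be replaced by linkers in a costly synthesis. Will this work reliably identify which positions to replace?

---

The gel will show labeled fragments of different mobilities, and those become sequence positions only through our counting of the ladder. The protection chemistry itself is sound, because quartet hydrogen bonding shields guanine N7 from dimethyl sulfate, and lithium supports quadruplexes poorly. Tris and the side-chain amines may consume some reagent, but they do so in both salts, so they should not create selective protection.

The side chains also add mass and positive charge, making band spacing irregular. That alone is tolerable, since the ladder comes from the same modified strand and corresponding fragments should run together.

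Counting, however, requires that every ladder band be a purine. Ordinary thymidine survives formic acid and piperidine, but aminoallyl-dU has a double bond conjugated to the ring and an allylic amine. Acid or hot base could plausibly promote addition or rearrangement there, and damaged pyrimidines are often cleaved by piperidine. We cannot be sure that this happens, but one extra band would shift every subsequent assignment by one purine, and we have six opportunities among the guanine runs. If cleavage also occurs in the probed samples, a band persisting in potassium could pass for an exposed guanine, and we might replace a neighboring core residue.

Would the controls warn us? The untreated strand never meets acid or piperidine, so it could look perfectly clean, and triplicates would repeat the error. The lithium pattern offers a partial check, but irregular spacing and any shared extra bands could make a wrong alignment look convincing.

We should not yet trust this to choose the replacements, because misnumbering is a credible risk, though far from certain. Before ordering the synthesis, we should anchor the positions with dideoxy sequencing lanes made with the same analogue and labeled 5′ end, allowing for their offset from chemical cleavage products. We should also run a piperidine-only sample to expose cleavage unrelated to methylation. Only guanines whose identity and exposure hold up against both should become linkers.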